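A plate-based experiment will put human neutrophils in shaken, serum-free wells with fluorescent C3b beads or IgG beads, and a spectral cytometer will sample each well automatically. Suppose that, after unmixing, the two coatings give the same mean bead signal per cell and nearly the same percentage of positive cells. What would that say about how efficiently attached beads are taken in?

With equally bright beads, it would show equal association and leave efficiency unknown. Unmixing separates dyes without locating them. If cells average n internal and x external beads of brightness k, the background-subtracted mean is U = k(n + x). Many different splits give the same U, and a positive cell needs only one bead. The split matters because suspended neutrophils without serum leave a larger share of bound C3b beads outside than IgG beads.

Darkening the external beads leaves Q = kn. Hence Q/U = n/(n + x), which is the internalized share.

To obtain it for your preparation, use beads with an Atto647 oligonucleotide and matched opsonin densities. Shake ten per cell at 37°C for 25 minutes, ice the plate, and divide each well between two new ones. Add buffer to one and complementary quencher oligonucleotide, at 1 µM final, to its partner. After ten minutes on ice, fix and acquire, verifying that quenched free beads are dark. Judge efficiency by comparing Q/U between coatings within each donor.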